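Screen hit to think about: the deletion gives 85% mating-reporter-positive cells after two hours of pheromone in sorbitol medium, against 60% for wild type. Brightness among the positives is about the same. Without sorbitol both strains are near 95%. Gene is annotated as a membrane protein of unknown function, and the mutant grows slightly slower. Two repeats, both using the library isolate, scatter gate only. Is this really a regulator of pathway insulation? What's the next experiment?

It's a candidate, but you haven't shown insulation yet. An insulation defect usually means that stress leaks into the mating pathway, which needs a test with sorbitol alone.

My best bet is a difference in survival. Pheromone plus sorbitol can kill enough cells in two hours to explain your gap, and dead cells can pass a scatter gate and score as negative. This may depend on strain and dose, so first repeat with a viability dye outside your reporter channel, comparing untreated, each stimulus alone and both. Include 0.5 to 0.75 M KCl in place of sorbitol, since it tends to kill far fewer cells with pheromone. If the gap closes among live cells, you have a survival phenotype.

If it persists, consider sensitivity or timing. At 95% your control is at its ceiling, so it could hide a mutant that simply responds more readily, and slow growers often have more cells in G1, when they're most responsive. Next is altered osmotic signaling or adaptation, plausible for a membrane protein. Then come a secondary mutation in the library isolate and clumping, since one bright cell makes a whole clump positive.

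Reanalyze your files with a singlet gate, comparing similar cell sizes and setting thresholds from each strain's untreated control. Meanwhile, remake the deletion in your wild type, keep three independent transformants, and add the gene back on a centromeric plasmid. If fresh deletions lack the phenotype, drop the hit. If they have it but aren't rescued, suspect a neighboring gene.

Then run zero plus five threefold pheromone dilutions down from your current dose, with and without KCl (or sorbitol, if the live-cell difference needs it), sampling at 30, 60, 120 and 180 minutes on three separate days. Sonicate briefly, gate on live cells and record the budding index. Include hog1Δ as a positive control for leakage, and blot for phospho-Hog1 at 0, 5, 15, 30 and 60 minutes.

If the mutant is also more sensitive without stress, it's a general modifier of mating signaling. If it just responds earlier and Hog1 switches off sooner, think faster adaptation, while weak Hog1 activation points to stress sensing. If the difference vanishes in G1-synchronized cells, it's the cell cycle.

Reporter induction by osmolyte alone, persisting in ste4Δ but lost in ste11Δ, would be good evidence for an insulation defect. A rescuable, stress-specific difference among live cells, with normal Hog1 activation and no leakage, would suggest a role in cross-inhibition, which is also worth pursuing.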